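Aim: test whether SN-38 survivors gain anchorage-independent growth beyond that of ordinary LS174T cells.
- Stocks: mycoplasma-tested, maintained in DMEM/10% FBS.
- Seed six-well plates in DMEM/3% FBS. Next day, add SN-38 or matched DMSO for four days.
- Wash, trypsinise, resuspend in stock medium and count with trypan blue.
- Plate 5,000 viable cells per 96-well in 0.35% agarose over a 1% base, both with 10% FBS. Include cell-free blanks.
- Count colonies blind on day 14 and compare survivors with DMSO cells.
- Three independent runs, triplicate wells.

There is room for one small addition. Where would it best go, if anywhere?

Mycoplasma testing, matched DMSO, blind counting and independent runs cover the usual sources of error. Plating equal numbers of viable cells corrects for outright killing, although some survivors will exclude trypan blue while remaining arrested, which would tend to understate a gain. Cell-free blanks deal with debris in the agarose, and both arms receive 10% serum during colony growth, so the assay conditions themselves are matched.

The cells' history before plating matters more. The aim names ordinary LS174T cells, which in your laboratory grow in 10% serum. The DMSO cells will instead have spent five days in 3% serum, proliferating throughout and possibly becoming crowded and nutrient-depleted. The SN-38 wells, thinned and arrested by the drug, will not experience the same depletion. If that treatment lowers the control's ability to form colonies, survivors could beat it while doing no better than routine cultures. Resuspending in stock medium just before embedding cannot be assumed to reverse five days of conditioning. Low serum might equally have little effect, or select for hardier cells, but the present two arms cannot tell you which.

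The DMSO arm remains the right control for the effect of the drug under those conditions. Moving everything to 10% serum would alter the treatment and perhaps the surviving population, while another dose or more wells would leave the baseline just as uncertain. An extra reference needs only three wells per run and cells you already maintain.

Use the addition for untreated, subconfluent LS174T cells kept in DMEM with 10% FBS, harvested and embedded alongside the other arms in every run. If survivors exceed both controls, you have evidence of anchorage-independent growth beyond the ordinary level. If they exceed only the DMSO cells, report that they retained colony formation better after low-serum culture, without claiming a gain over ordinary cells. If they do not exceed the DMSO cells, there is no evidence of a gain attributable to SN-38.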